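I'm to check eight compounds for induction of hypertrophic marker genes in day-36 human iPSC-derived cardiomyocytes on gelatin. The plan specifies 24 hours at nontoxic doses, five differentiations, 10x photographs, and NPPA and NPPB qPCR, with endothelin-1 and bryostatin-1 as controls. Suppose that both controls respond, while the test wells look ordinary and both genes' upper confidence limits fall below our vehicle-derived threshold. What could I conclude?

I'd be dismissing compounds because a response is absent, and those ordinary-looking wells give me pause. A negative misleads when the signal needs some event beyond the activity itself. In these cells, imaging needs accumulated proBNP or a remodeled cytoskeleton, and can overlook a two- to fivefold transcript increase.

But is there any such event between my question and my measurement? I'm asked about induction of marker genes, and their mRNA is what decides. The cells needn't translate it, store anything or grow. Bryostatin-1 would show that a moderate rise registers, and nothing rests on the photographs.

I could conclude that the eight don't induce either marker above threshold at these doses and this time. I'll run the plan as written and report such negatives as negatives.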